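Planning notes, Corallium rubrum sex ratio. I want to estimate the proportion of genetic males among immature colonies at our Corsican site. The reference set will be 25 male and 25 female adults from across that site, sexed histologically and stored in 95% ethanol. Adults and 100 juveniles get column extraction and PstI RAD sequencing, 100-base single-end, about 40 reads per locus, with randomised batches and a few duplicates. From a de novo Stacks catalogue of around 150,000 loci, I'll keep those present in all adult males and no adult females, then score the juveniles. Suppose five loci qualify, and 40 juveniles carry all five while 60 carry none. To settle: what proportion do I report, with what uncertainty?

Screening 150,000 loci raises the possibility that five would track sex by chance. For a locus unrelated to sex, the probability of appearing in all 25 males and none of the 25 females is greatest when it is present in half of all colonies, and is then 0.5 to the fiftieth power, or about one in 10^15. Across the catalogue, that gives roughly 10^-10 expected false hits. Both sexes come from across the same site and batches are randomised, so geography and processing are poor alternative explanations. The loci are best read as male-linked, as expected under an XY system.

Dropout could make male juveniles look female, particularly if tiny colonies yield little DNA. A Y-specific locus should receive about half the usual depth, roughly 20 reads, against the few needed to call it. Real coverage is uneven, but even a pessimistic 10% independent failure rate per locus would erase all five in only one male in 100,000, while leaving about 40% of males with partial sets. No partial sets were seen. Wholesale library failure could remove all five together, but would also remove thousands of ordinary loci and be obvious in the same data.

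Imperfect linkage to the sex-determining region is the remaining concern. Agreement in 50 adults puts the rough 95% upper limit on overall misclassification at 6%, with a best estimate near zero. The absence of mixed patterns in 100 juveniles also argues against frequent recombination among the markers. Any such error is probably small beside the sampling error of about ten percentage points.

The figure to report is 40% genetic males, with a 95% Wilson interval of about 31% to 50%, assuming the juveniles are distinct colonies sampled representatively. This suggests a female excess, but the evidence against 1:1 is borderline, with an exact two-sided p of about 0.06.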